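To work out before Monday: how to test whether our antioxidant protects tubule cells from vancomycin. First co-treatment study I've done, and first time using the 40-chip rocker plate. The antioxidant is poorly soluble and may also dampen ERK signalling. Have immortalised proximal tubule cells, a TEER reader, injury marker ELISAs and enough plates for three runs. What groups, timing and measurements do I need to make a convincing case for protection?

I need to show that more cells survive with a working barrier. KIM-1 can stay low while cells die, and ERK inhibition can reduce its expression and shedding without protecting anything.

1. Run one is my pilot. I'll try vancomycin at 0.5 to 8 mM, checking pH, and aim for 30 to 50% cell loss at 48 hours. I'll also find the antioxidant's highest non-toxic dose that stays dissolved, judging toxicity by live/dead staining and keeping DMSO at 0.1% throughout. It may bind plastic, so I'll measure how much stays in the medium.
2. Runs two and three get eight groups of five randomised chips: vehicle, antioxidant alone, vancomycin alone, vancomycin with three antioxidant doses, vancomycin with N-acetylcysteine (1 mM), and vancomycin with trametinib (about 30 nM) to see whether ERK inhibition mimics protection.
3. Once TEER plateaus, I'll pretreat for two hours, then co-treat, refreshing daily.
4. Live cell count at 48 hours is my primary endpoint, supported by TEER and LDH at 0, 24 and 48 hours, plus KIM-1 and NGAL. TEER needs consistent temperature, and dextran leakage can replace it if baseline resistance is low.
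5. Ordinary well plates can cover oxidative stress, phospho-ERK and assay interference.

I'm looking for dose-dependent rescue in both runs. Chips are technical replicates, so if I can pilot in wells, I'll gain a third independent run, though toxic doses may differ in chips and need confirming there. Before claiming usefulness, I'll also check that vancomycin still kills bacteria with the antioxidant present.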